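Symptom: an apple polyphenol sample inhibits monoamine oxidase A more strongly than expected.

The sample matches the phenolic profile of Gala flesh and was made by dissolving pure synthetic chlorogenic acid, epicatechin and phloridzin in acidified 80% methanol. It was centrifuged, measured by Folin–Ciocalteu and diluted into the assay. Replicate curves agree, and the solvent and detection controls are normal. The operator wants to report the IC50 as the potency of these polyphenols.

Diagnosis: Attribution becomes a problem when the sample has been extracted from fruit tissue. Apple flesh can release thaumatin-like protein that stays dissolved through acidified methanol treatment and centrifugation, and that protein fraction inhibits monoamine oxidase A. Such extracts need a gel to look for a band near 33 kDa, followed by separation, before their polyphenols get the credit.

This sample was assembled from pure synthetic compounds. No apple tissue entered the tube, so there is no source of fruit protein, and a gel or column would add nothing. The inhibition can be assigned to the mixture.

Action: Proceed with the ordinary analysis. Subtract the background, express each rate as a percentage of the matched solvent control, and fit a four-parameter logistic curve against log concentration. Make sure the tested concentrations bracket half inhibition. Report the IC50 with its confidence interval in gallic acid equivalents, and also give the molar composition, since it is known. Describe the result as the in vitro potency of this three-compound blend.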